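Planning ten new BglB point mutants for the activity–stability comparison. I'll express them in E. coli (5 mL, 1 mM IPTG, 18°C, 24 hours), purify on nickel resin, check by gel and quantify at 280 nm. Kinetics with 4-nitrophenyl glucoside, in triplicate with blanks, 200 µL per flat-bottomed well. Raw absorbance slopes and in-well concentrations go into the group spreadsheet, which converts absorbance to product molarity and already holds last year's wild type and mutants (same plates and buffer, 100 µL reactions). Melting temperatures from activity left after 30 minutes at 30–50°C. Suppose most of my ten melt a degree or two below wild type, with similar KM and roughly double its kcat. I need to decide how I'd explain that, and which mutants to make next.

Before we reach for flexibility, let's follow the absorbance into the spreadsheet. In the same flat-bottomed wells, 200 µL stands twice as deep as 100 µL, roughly 0.6 cm against 0.3 cm. The same nitrophenol concentration therefore gives twice the absorbance. If we use last year's conversion, every rate and kcat doubles. Entering in-well concentrations doesn't correct this, and neither do blanks. KM is unchanged by scaling, and so is a melting temperature derived from fractional activity. That is exactly our pattern.

Could preparation or assay date contribute? Protein purity, room temperature and small pH shifts affecting nitrophenol's colour could plausibly move kcat by tens of percent, but we don't need them to explain a twofold change that the geometry already predicts.

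Our likeliest reading is that these mutants have roughly wild-type activity and are slightly less stable, as point mutants often are, with no evidence of a trade-off. We should check the spreadsheet's path length, make nitrophenol standards in assay buffer at both volumes, and recalculate, expecting the new kcat values to halve. Then we run fresh wild type alongside them at 200 µL, including the melt. We should choose the next mutants only from differences that survive that comparison.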